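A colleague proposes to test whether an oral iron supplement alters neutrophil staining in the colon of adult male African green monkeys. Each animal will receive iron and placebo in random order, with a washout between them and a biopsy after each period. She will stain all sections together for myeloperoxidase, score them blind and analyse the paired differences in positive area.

Subtract each monkey's placebo value from its iron value, just as she proposes. Trouble with this stain arises when a rhesus threshold is used to diagnose barrier damage in green monkeys, since uninfected animals in at least one population stain as heavily as some rhesus with chronic SIV despite largely continuous epithelium. Here every monkey supplies its own reference, and the question is only whether staining changes. A naturally high level is already accounted for by the pairing. I recommend approving the analysis as written.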